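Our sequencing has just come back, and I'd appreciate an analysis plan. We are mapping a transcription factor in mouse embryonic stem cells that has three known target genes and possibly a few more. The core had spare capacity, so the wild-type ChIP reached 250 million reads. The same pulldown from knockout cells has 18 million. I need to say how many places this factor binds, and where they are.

Reads like yours come from a few enriched sites amid a vast amount of background DNA, so extra sequencing mostly adds background. Duplicate filtering may meanwhile limit the height of narrow peaks. That explanation is unproven, but relying on MACS2 to scale such unequal libraries can forfeit about half the sites.

The key is to bring the ChIP close to 18 million reads yourself. Use `samtools view -b -s 11.09` on the undeduplicated file, with seeds 11 to 15, for five sets of about 22 million. Call these and the original against the knockout at q = 0.05. Experience extends to only one factor and early MACS2, so this comparison is your test. If the original gives fewer peaks, work from the subsets.

Now measure fragment length L by strand cross-correlation and generate permissive subset lists with `-p 0.001 --scale-to large --nomodel --extsize L`. Filter every pair by irreproducible discovery rate at 0.01. Consistent survivors should mirror the standard calls; if not, adjust the depth.

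Finally, inspect tracks at your three targets, report manual additions separately, and validate by ChIP-qPCR against the knockout.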